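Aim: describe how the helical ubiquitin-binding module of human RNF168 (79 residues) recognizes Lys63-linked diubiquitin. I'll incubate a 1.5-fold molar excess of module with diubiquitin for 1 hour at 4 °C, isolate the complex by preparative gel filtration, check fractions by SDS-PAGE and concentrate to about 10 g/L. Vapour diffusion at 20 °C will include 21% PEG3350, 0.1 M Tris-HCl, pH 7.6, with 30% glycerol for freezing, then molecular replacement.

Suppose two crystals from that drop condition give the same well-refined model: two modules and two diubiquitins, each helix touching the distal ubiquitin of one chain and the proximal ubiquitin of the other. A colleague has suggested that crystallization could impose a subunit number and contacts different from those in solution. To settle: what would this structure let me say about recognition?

I start with a module of roughly 9 kDa and a diubiquitin of 17 kDa. After mixing, they could form a 1:1 complex of about 26 kDa, a 2:2 complex of about 53 kDa, or an exchanging mixture. Gel filtration leaves excess module behind, but an elongated helix elutes early, so I cannot confidently count subunits from the peak. SDS-PAGE dismantles the complex and would show the same ratio for either assembly.

Concentrating to 10 g/L gives roughly 0.4 mM complex, and crystal growth takes that to tens of millimolar. Each time a weakly held ubiquitin lets go, its flexible linkage allows it to settle on a neighbouring helix. Two 1:1 complexes could thus swap partners while keeping nearly the same binding surfaces. That costs little energy, so ordinary packing forces could suffice. The crystal then collects whichever form packs best, leaving the others in the drop. A second crystal from that condition repeats the same selection.

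Glycerol and freezing are unlikely to rearrange an established lattice. Model building could misassign the chains, however, if the flexible linkage is poorly resolved, so I would check the density from Gly76 to Lys63. Even perfect density would only establish connectivity in the crystal.

I could therefore describe the local helix-ubiquitin contacts as probable recognition surfaces, but I could not claim that recognition involves a 2:2 assembly or bridging between chains. My likeliest reading is a swapped version of a 1:1 complex, with one helix binding both ubiquitins of one chain. I would check whether Gly76 and Lys63 of the two ubiquitins on a single helix lie close enough to join, then measure the mass by SEC-MALS or analytical ultracentrifugation at several concentrations. Mutating each interface and comparing binding to Lys63-linked, other linked and single ubiquitins would test whether those contacts explain specificity.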